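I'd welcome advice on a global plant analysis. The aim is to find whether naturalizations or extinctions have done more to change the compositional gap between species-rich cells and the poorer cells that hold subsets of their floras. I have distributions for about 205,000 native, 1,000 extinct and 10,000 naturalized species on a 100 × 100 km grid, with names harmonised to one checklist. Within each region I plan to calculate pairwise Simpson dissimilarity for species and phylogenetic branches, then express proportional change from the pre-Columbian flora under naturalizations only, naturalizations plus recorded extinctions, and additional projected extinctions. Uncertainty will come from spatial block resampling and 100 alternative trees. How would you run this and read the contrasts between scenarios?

The first thing to check is whether the index responds to the gap you care about. Differences between rich cells and poorer cells holding subsets of their floras are nestedness. Simpson dissimilarity is min(b,c)/[a + min(b,c)], where a is the number of shared species and b and c are the numbers unique to each cell. It is designed to isolate turnover, and is zero whenever one flora is a subset of the other.

Imagine a cell with 100 species and another with 40 of them. If the poorer cell loses 20, or the richer gains 50 naturalized species, the gap widens considerably, yet Simpson stays at zero. Sørensen dissimilarity rises from 0.43 to 0.67 in the first case and to 0.58 in the second. The same applies to shared branch lengths. Your planned contrasts would therefore describe changes in turnover, which could rank naturalizations and extinctions quite differently, and proportional change would be undefined for perfectly nested pairs. Resampling and alternative trees cannot recover what the index leaves out.

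Your data and scenarios are still suitable. Calculate Sørensen dissimilarity and partition it into Simpson turnover and the nestedness-resultant component, which is Sørensen minus Simpson, with the equivalent partition for branches. Identify nested or nearly nested pairs in the pre-Columbian baseline and follow those same pairs throughout. Use absolute changes, and report richness differences too, because the nestedness component can fall simply because turnover rises.

Add an extinctions-only scenario, since the effect of extinctions can depend on whether naturalizations are added first, and keep projected losses separate from recorded ones. Apply the same spatial blocks and trees to every scenario to obtain intervals on paired contrasts.

Simpson alone cannot answer your question. Judge which process has done more by comparing the naturalizations-only and extinctions-only changes in the nestedness component, read alongside total Sørensen dissimilarity.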